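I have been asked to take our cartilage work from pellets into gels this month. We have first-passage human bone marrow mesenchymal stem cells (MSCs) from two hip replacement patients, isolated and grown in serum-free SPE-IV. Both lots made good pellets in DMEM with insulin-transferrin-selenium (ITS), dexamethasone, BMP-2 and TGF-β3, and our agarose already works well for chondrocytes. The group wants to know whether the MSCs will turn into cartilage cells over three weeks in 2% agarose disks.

What do those successes actually cover? Neither involved MSCs in agarose, where cells grown without serum can be dying by day 10 in a perfectly good pellet medium. Chondrocytes tolerate those conditions, so they cannot warn me. Lost anchorage and cell contact may be responsible, though that is unproven.

I will therefore make our induction medium with 5% SPE-IV, or 2.5 mL in every 50 mL, and use it from casting until day 21. That should preserve viability while allowing differentiation. I cannot count on albumin-containing ITS+ instead, since the protective ingredient is unidentified. The disks will be fed daily for three days, then every two to four days.

The evidence for this dose is thin, so I will keep spare disks without SPE-IV and compare live/dead staining around day 10. Those gels must stay undigested, because releasing cells may kill them.

For the final answer, I will digest disks with agarase and count live cells positive for procollagen IIB by flow cytometry, since their collagen may not have reached the matrix yet.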